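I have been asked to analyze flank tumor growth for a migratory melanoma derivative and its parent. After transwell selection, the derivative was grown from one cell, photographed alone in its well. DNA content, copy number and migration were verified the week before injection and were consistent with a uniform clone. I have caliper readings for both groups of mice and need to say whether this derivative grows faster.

The usual approach is to compare growth curves, which can mislead when selection leaves parental-like cells in an uncloned pool. Those cells can take over in the mouse, so I would then need a marker to compare the inoculum's composition with each tumor's. This derivative, however, came from one cell and was verified just before injection. No leftover parental population came along with it. I will compare the curves as usual, allowing for repeated measurements on each mouse, and report the result as a property of this clone.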